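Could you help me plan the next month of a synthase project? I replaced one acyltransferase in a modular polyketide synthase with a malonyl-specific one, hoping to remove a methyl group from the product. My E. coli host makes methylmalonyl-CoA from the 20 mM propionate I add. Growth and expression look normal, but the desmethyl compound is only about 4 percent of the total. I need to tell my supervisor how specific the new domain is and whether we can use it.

The usual approach treats that percentage as specificity, but one feeding condition cannot separate what the enzyme prefers from what it is offered. Roughly, desmethyl/methyl equals module selectivity times [malonyl-CoA]/[methylmalonyl-CoA], and your feed probably makes that last factor tiny.

First, and most importantly, give the cells another source of malonyl-CoA. Integrate the Rhizobium trifolii malonate uptake and activation genes, matC and matB, at a neutral site behind lacUV5. Leave biotin synthesis intact, because propionyl-CoA carboxylase depends on biotin.

Second, grow the old and new strains in rich defined medium to OD600 0.6. Cool them to 18 °C and add 0.1 mM IPTG with your usual propionate. Give half the flasks of each strain 20 mM neutralized sodium malonate.

Third, quantify both compounds on day six. Base your verdict on the malonate-fed new strain, looking for more desmethyl product than in any control. The ratio may improve a hundredfold or more while titres stay modest. Experience across domains is limited, so if yours hardly responds, verify that malonyl-CoA rose before rejecting it.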